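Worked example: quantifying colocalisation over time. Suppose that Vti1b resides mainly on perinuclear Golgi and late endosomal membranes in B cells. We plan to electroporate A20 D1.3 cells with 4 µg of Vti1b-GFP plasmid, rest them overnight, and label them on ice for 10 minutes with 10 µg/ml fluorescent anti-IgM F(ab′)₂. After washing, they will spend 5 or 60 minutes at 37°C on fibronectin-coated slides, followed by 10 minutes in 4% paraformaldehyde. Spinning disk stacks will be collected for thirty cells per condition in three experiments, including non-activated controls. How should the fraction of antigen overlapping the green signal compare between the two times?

Labelling on ice holds the antigen at the surface, so warming starts a roughly synchronous wave of uptake. At 5 minutes, most remains in surface clusters or peripheral early endosomes. By 60 minutes, much has reached perinuclear late endosomes, where Vti1b resides.

Overexpressing a tagged SNARE could alter recycling and surface receptor or MHC class II levels. However, MHC class II is not measured, and a modest change in receptor number mainly affects antigen brightness, which a fractional measure largely removes. Erasing the trend would require a substantial block in late endosomal delivery, which is unlikely in moderately expressing cells after one night.

Perinuclear crowding also matters, since Golgi and endosomal membranes can lie closer than the microscope resolves. This may inflate late overlap, but only after antigen has moved inward, so it limits the interpretation without changing the direction.

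The fraction of antigen overlapping Vti1b-GFP should therefore be higher at 60 minutes than at 5, measured as a three-dimensional Manders coefficient with consistent thresholding. Early overlap should be low but need not be zero. The increase indicates arrival in or beside Vti1b-positive compartments, without showing that Vti1b drives the transport.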